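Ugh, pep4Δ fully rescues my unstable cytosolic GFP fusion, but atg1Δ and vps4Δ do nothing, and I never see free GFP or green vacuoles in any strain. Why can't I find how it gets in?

Most likely it never gets in. Whatever the route, pep4Δ should leave the rescued protein in the vacuole, so dark vacuoles and no free GFP suggest an indirect rescue.

My first bet is increased synthesis, so compare mRNA and run a cycloheximide chase in wild type and pep4Δ at matched density. More mRNA with unchanged decay points to expression, or copy number if you're using a plasmid. Also add PEP4 back, and remake the strain if that doesn't reverse the rescue.

If decay really slows, losing Pep4 may have changed nutrient signaling and removed a destabilizing phosphorylation. That's unproven, so look for a mobility difference between strains that phosphatase treatment erases. Also test the proteasome with 50 µM MG132 in pdr5Δ cells. I'd only resume hunting routes if the rescued protein in gently lysed spheroplasts resists proteinase K until you add Triton, with proCPY as your protected control.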